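# Check Pitx3-eGFP cells before pooling them as dopamine neurons

In adult mouse midbrain, Pitx3-eGFP labels classical dopamine neurons and cells with little dopamine transporter (Dat, or Slc6a3). After papain dissociation and sorting, these Dat-low cells can make up over half of sequenced cells, and roughly half of them lack detectable Th and dopamine machinery. Pooling all GFP-positive cells could therefore give a "dopamine neuron" sample that is about a quarter non-dopaminergic.

Counting sorted cells can also mislead, because tissue estimates put Dat-low cells at only about a tenth. The likely but unproven explanation is that long-projecting Dat-high neurons survive isolation poorly. Part of the gap may instead come from in situ sequencing undercounting Dat-low cells when markers and weakly labelled cells are filtered out. Either way, GFP alone does not establish dopamine identity, since TH-negative, GFP-positive cells also occur in intact tissue.

1. Define your target. Selecting only Dat-high cells omits Th-positive, Dat-low dopamine subtypes.
2. Sequence single cells, classify clusters by Slc6a3, Nxph4, Gad2 and Th, and pool only Th-expressing clusters. This is workable, but is not shown to be better than alternatives and does not correct proportions.
3. Estimate abundances in age-matched tissue. One workable approach is in situ sequencing of subtype markers on 10 μm sections at four coronal midbrain levels. Report how many cells are discarded or unclassified.
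4. For bulk RNA-seq, run the check below. If the pool is mixed, first try requiring both GFP and a Dat-Cre-driven red reporter to select Dat-high cells. This combined sort is not established, so confirm its purity.

To check, stain a sorted aliquot and age-matched sections identically for Th and Slc6a3 mRNA. Score every cell containing GFP protein, including those lacking both transcripts. If Th-negative cells are rare after sorting, pool and report purity. Otherwise, try the second reporter. A much larger Dat-low share after sorting implicates isolation, without distinguishing fragility from dissection, gating or transcript loss, so take proportions from tissue. Similar shares point to assay differences, so prefer these direct counts.

The mismatch is known for adult heterozygous Pitx3-eGFP mice with papain dissociation and sorting. Its effect on bulk profiles is not established, nor is its extent with other ages, reporters, enzymes, species or isolated nuclei, so do not use these fractions as correction factors. PITX3-positive, TH-low cells also occur in human embryos and stem-cell-derived grafts.

Keep GFP alone for inclusive labelling in sections, where it marks virtually all TH-positive midbrain dopamine neurons, and for single-cell subtype discovery without inferring abundance or absence. For a pooled dopamine profile, confirm identity first, and for proportions, count in tissue.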